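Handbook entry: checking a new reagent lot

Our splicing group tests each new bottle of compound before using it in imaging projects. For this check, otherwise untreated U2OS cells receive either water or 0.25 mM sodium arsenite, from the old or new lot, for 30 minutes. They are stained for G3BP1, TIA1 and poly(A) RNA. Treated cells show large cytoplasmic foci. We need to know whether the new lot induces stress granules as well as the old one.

Count the foci as stress granules and compare the lots directly. These markers can mislead when a compound that disturbs splicing, transcription or mRNA export produces unfamiliar puncta. Such compounds can also suppress granules, which goes unseen without a stress challenge. Here the only treatment is arsenite, the standard inducer of canonical granules, so extra markers and cycloheximide or ISRIB tests are unnecessary.

1. Image all coverslips with identical settings, so that exposure does not change which foci are detected.
2. Choose fields in the nuclear channel and hide the sample labels, to avoid favoring striking cells.
3. Apply one size and intensity threshold throughout, and record the percentage of positive cells and granule area. Area can reveal a weaker response when nearly every cell is positive.
4. Confirm that water controls are almost free of granules, since a high background suggests unhealthy cultures.
5. Summarize by independent experiment, because cells on one coverslip share their handling. Accept the lot if it matches the old one within normal variation between runs.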